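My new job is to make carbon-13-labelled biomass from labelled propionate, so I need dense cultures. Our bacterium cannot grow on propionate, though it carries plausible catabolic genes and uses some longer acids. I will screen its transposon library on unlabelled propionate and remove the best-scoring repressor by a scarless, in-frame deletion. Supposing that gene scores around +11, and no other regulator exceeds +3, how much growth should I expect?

Disrupting downstream genes would be the usual concern, but a scarless in-frame deletion is designed to avoid it.

The thing to think about is the denominator. The score compares one lineage with a typical member of the pool, and the typical member here does nothing. Whenever the reference is stalled, a large ratio can come from slow progress kept up for long enough.

So +11 means roughly a two-thousandfold gain over cells that aren't dividing. It gives me neither a useful growth rate nor a final density, and I should be prepared for hardly any growth. If I ordered labelled substrate on that number, I could waste most of it. Nor can I write off the trailing regulators, because no mutant in the library tests one of them together with the leader. Two repressors might each shut down a separate part of the route, though that mechanism is unconfirmed.

My working rule is that the huge hit may be insufficient, and that a small hit may complete it despite giving no growth itself. With just one known pair behind that rule, I can't count on it, but I can test it cheaply. I will add butyrate, valerate and glucose to the screen. Among regulators above 1 on propionate, with t-scores above 4, I will look for strong acid-specific enrichment and a neighbouring catabolic operon with negative scores. Then I will delete the leader, that partner and both in parallel. Replicated curves on unlabelled propionate, with the wild type included, will decide which strain gets the isotope.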